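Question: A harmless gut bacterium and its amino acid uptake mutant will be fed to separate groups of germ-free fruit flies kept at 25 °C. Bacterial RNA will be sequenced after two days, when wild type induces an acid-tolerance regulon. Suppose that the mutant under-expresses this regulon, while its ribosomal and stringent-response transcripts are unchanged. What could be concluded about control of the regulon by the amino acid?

Model answer: Any claim of control would rest on using a static measurement to certify a dynamic process. What is present at one moment need not reflect throughput. For example, surface staining for a fat transporter can rank macrophages backwards for fat uptake, possibly because the transporter moves between the interior and the surface.

Here the static measurement is relative transcript abundance. Normal housekeeping shares do not exclude a mutant that has ceased inducing genes generally. It would miss the acid response, and the amino acid would be wrongly credited as a signal. The evidence for this comes from one species in macrophages, so in flies it is an alternative to test.

Only reduced expression can be concluded. To go further, give both strains a fluorescent reporter with an unrelated inducer and validate it in culture. Induce separate flies soon after colonisation and at two days, with vehicle controls. Measure responders among all independently labelled bacteria, together with viable counts. Provided wild type responds at both times, an early response lost in living mutants indicates quiescence, whereas a retained response warrants seeking a specific regulatory link.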